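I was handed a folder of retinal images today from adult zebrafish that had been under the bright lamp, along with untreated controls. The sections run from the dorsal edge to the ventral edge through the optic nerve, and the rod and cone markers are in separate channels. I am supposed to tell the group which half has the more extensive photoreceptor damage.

My first instinct is to split at the nerve, since it is so easy to find. But it sits ventrally in these fish, so my "dorsal" side would swallow some ventral retina, just where the band of rod loss can lie. I could get rods backwards. Would dividing by each side's length help? No, the band would still be misfiled. I will trace the full arc instead, mark half its length, and measure the lesion's reach in both directions from that mark. Each subtype gets its own measurement, since they may lean different ways.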